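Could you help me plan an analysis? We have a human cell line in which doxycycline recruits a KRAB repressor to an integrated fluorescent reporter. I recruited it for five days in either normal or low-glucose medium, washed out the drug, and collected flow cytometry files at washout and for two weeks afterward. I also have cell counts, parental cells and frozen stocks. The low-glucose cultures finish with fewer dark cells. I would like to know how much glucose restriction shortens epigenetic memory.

Start with the washout files, because they decide whether you can answer that question. Cells that were never fully silenced can end up bright without having forgotten anything. In fission yeast, limited evidence indicates that low glucose weakens tethered silencing before release, even while it strengthens silencing at a native boundary. Your cells may behave differently, so check them directly. These precautions rest on reasoning and have not been formally validated.

1. Set one off gate from the nonfluorescent parental cells, for example at their 99th percentile, and keep it fixed.
2. Overlay the complete washout distributions for both media with a reporter line that never received doxycycline. Look for a shifted peak or a bright shoulder as well as a changed off fraction.
3. If the baselines match, calculate retention = final off fraction / off fraction at washout. Plot it against days and against doublings, calculated as log2 of the cumulative fold increase in cell number. Slow division can make silencing seem more durable.
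4. If the low-glucose baseline is brighter, report weaker initial silencing and leave memory unresolved. Dividing by the starting fraction will not rescue the comparison. It adjusts the number of dark cells, but those cells may carry different chromatin, and a small denominator makes the ratio unstable. Do not sequence the late dark cells as a memory population.
5. If a separate dark peak exists before washout, consider sorting it from fresh cultures in both media. Check H3K9 methylation at the reporter by ChIP, then follow the cells with and without doxycycline. Cells that brighten during continued recruitment were unstable even with the repressor present. Your conclusions will cover only the sorted subset.
6. If you suspect a particular chromatin regulator, measure its protein and test its activity at an independent locus. Stronger silencing there would still not demonstrate inheritance at your reporter.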